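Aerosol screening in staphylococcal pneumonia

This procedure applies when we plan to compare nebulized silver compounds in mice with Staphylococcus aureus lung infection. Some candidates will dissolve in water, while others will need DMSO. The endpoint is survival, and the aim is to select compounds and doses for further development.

1. Prepare soluble candidates in sterile water at all doses. Using DMSO throughout looks consistent but could hide an effective dose. In mice with Pseudomonas pneumonia, SCC1 and SCC22 lose benefit with increasing dose in 10% DMSO, yet keep or gain it in water. That warrants a check before anyone assumes DMSO is neutral in our model.
2. For the remaining candidates, try the lowest common DMSO percentage that keeps their top doses dissolved. Include low and high doses, since one dose cannot reveal a decline.
3. Give each vehicle a concurrent infected sham, because benefit is treated survival minus matching sham survival.
4. Where benefit drops with dose, test airway cell toxicity and then try a DMSO-free preparation. The compound may still be useful.
5. Keep the vehicles apart in the analysis. The Pseudomonas pattern probably reflects a DMSO interaction with dose that no sham cancels, though run-to-run variation may explain some of it. Select the best water candidate and the best DMSO candidate separately.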